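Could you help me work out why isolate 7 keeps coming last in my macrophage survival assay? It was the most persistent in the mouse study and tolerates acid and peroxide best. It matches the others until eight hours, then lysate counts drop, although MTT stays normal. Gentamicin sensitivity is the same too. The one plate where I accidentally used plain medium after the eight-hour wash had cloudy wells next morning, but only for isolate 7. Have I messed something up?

Probably not. My best bet is that isolate 7 leaves the macrophages after eight hours and is killed by the gentamicin, so escape scores as poor survival. That fits the mouse result and the cloudy wells, although one plate is only a clue.

There are three possibilities, likeliest first:

1. It exits alive, in which case you should report release alongside intracellular counts. MTT can stay normal even while individual dying cells eject bacteria.
2. It kills or detaches the infected cells, or makes them leaky to gentamicin. MTT can miss this if few cells are infected, so check LDH release and propidium iodide staining.
3. It really is killed inside, and the cloudiness came from carryover or contamination. Streak any cloudy wells to confirm their identity.

To separate these, infect with isolate 7 and one comparator, keeping separate wells in gentamicin for harvests at 8, 10, 12 and 24 hours. Two hours before each, wash at least twice, plate the last wash and add plain medium. At harvest, plate the whole supernatant (S) and that well's lysate (L). The release fraction is S/(S+L).

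Don't leave gentamicin out overnight, because extracellular growth would be mistaken for release. Even two hours may allow division, so incubate macrophage-free supernatant from each isolate and plate it at intervals, since optical density misses early growth. Shorten the window if counts rise.

A clean wash followed by a higher release fraction for isolate 7 supports escape, with LDH helping to show whether it is lytic. You then can't call it a poor survivor, although release may not explain the whole drop. Falling lysate counts with little released in any window point to true killing. If it remains ambiguous, use time-lapse imaging with propidium iodide to watch individual infected cells.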